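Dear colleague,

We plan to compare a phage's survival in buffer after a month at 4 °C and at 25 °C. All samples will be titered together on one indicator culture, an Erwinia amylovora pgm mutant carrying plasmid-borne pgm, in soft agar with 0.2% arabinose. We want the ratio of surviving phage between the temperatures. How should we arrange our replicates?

**Reply**

Your lawn receives a supplement with two possible actions, which causes trouble whenever a result is attributed to just one. Arabinose switches on the plasmid, but it can also make a pgm mutant susceptible to some phages unaided, so it can fake complementation.

That may well happen in your plates. However, you are making no claim about why the lawn is susceptible. Both sets of samples meet the same cells and sugar, so any contribution cancels in the ratio.

Put your replication into storage. Keep three or four independent tubes at each temperature, plate dilutions in duplicate, and compare mean log titers, counting each tube as one replicate.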